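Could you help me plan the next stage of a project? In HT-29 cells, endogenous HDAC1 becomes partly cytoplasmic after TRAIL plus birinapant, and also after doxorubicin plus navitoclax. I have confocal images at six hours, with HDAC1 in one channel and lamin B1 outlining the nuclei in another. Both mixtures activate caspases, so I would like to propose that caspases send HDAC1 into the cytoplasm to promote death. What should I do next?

Find out, for each mixture, whether HDAC1 leaves alone. Dying cells can release nuclear proteins indiscriminately, and lamin B1 can remain while that happens. A caspase inhibitor could block either kind of release, so it would not tell them apart.

1. Pick a comparator with similar size and resting distribution. A paralog is normally best, but HDAC2 occupies the same complexes as HDAC1 and may travel with it. I would use an unrelated soluble nuclear protein of roughly 55 to 60 kDa.

2. Stain it alongside HDAC1 under both mixtures. This matters most, because selectivity with one cocktail does not transfer to the other. Keep the cell line, staining method and timing matched, and add earlier times, well before cells rupture.

3. Measure integrated cytoplasmic intensity, C, and nuclear intensity, N, with background removed. Calculate C/(C+N) for each protein and ask whether its change exceeds the variation among untreated replicates. Verify with blots of the endogenous proteins in cell fractions.

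4. Write one conclusion per mixture. If the comparator stays while HDAC1 moves, you have selectivity relative to that protein. If both move, the release is not specific to HDAC1. One comparator cannot establish the extent or cause of general release, so follow an inert nuclear reporter before saying that nuclei leak.

5. Take apart any mixture that gives selective release. Apply each drug alone, then test the implicated pathway with inhibitors and knockouts. The trigger may be one drug's own target and have nothing to do with caspases.

6. Address death separately. Deplete HDAC1 under each mixture and see whether a cytoplasm-restricted mutant restores any lost killing. Include mixtures that release it nonspecifically, since it could still act once outside.

Until then, describe the redistribution and say that you have not tested its specificity.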